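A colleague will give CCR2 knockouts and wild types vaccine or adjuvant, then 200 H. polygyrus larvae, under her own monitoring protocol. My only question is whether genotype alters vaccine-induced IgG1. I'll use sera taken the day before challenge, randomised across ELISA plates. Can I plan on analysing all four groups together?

Best answer: Plate effects would be the common worry, but randomising keeps them from tracking genotype. What catches my eye is a damaging challenge in hosts that may not withstand it, since losing animals can empty or skew a group. Indeed, unvaccinated CCR2 knockouts can die with intestinal bleeding on days 7–9, while vaccinated ones survive, which matters for your colleague's worm counts.

To distort a result, though, the losses have to determine who gets measured. Your sera will be in the freezer before any mouse swallows a larva, so later deaths cannot change your data. Include every mouse bled, analyse log titres by genotype and vaccination as usual, and report the genotype difference in response with its confidence interval.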